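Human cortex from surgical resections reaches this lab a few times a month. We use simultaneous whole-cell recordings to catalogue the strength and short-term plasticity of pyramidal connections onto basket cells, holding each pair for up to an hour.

Each response comes from two cells undergoing dialysis. In rat layer 5A, presynaptic dialysis apparently raises release even without chelator, nearly doubling EPSPs within half an hour. Layer 2/3 stays stable, so test human connections directly.

1. Log both break-ins and record untreated for 50 minutes, because averaging hides drift.
2. If responses drift, replace one partner after at least 45 minutes, testing each direction separately. The replacement that restarts drift identifies its likely source.
3. Report early and plateau values separately, timed from that cell's break-in. Early values are probably more physiological.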